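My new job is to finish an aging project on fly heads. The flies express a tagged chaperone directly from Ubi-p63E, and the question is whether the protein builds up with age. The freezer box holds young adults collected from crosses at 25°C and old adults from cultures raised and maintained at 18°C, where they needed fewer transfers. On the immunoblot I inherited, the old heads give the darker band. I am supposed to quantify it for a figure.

Densitometry alone would credit age with something that rearing could have caused. Although this promoter is called constitutive, its products can be more abundant at 18°C than at 25°C. I cannot argue from GAL4/UAS that the cold would only have weakened the band.

What I need most is a young and an old cohort of the same sex and copy number, raised and aged in one incubator. The figure should come from those.

Meanwhile, I can test the temperature effect, which is known for the MSL1 and MSL2 pair at 86Fb but is only a possibility for our chaperone. I will collect newly emerged adults from independent rearings at each temperature and blot their heads beside wild-type heads and a twofold dilution series. After normalizing to the loading control, I will take R as the 18°C value over the 25°C value. If the confidence interval for log R lies above zero, cooling alone could account for some of that darker band.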